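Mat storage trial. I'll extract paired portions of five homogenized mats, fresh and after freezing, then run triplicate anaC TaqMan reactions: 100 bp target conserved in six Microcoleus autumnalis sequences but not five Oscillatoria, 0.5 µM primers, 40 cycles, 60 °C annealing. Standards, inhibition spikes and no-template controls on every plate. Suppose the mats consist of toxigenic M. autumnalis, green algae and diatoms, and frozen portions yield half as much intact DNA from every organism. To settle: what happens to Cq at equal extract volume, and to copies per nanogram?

TaqMan fluorescence arises when probe is cleaved during amplification, so Cq reflects the number of amplifiable anaC copies entering the well. Halving that number costs one doubling. Copies per nanogram divides it by DNA from the whole community, and when every organism loses the same fraction, numerator and denominator fall together.

Other cyanobacteria carrying anaC could in principle add signal, since comparison with five Oscillatoria sequences does not establish universal specificity. These mats contain no other cyanobacteria, however, and green algae and diatoms are not expected to carry the target. Without toxigenic M. autumnalis, they should give no amplification. Even a cross-reacting template would leave the paired comparison unchanged if it also halved.

Freezing could also change inhibitor carryover or leave fragments that the DNA measurement and PCR count differently. The spikes would expose inhibition large enough to matter. Fragmentation would have to leave a substantial pool of damaged DNA in the extract, and nothing given suggests more than lower recovery. Using a double-stranded DNA dye avoids counting free nucleotides in the denominator.

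At equal extract volume, frozen portions should cross threshold about one cycle later, or roughly 1.1 cycles at 90% efficiency. Copies per nanogram should remain essentially unchanged. Copies per gram of mat will halve, so a steady normalised value shows that relative abundance was preserved, despite the loss of DNA.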